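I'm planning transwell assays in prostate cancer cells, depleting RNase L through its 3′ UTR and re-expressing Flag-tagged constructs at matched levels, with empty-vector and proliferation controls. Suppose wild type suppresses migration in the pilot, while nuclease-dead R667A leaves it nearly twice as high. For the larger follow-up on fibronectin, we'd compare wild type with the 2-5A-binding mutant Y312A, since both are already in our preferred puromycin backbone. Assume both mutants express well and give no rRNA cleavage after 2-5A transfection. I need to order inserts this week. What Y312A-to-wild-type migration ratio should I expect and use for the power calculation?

The nearly twofold figure belongs to R667A, and carrying it over to Y312A assumes that the two are equivalent ways of switching RNase L off. Are they? R667A disables catalysis while leaving the 2-5A binding site intact. Y312A impairs the activating input while leaving the catalytic site intact. Both abolish rRNA cleavage after 2-5A transfection, but that shared result does not establish that they behave alike in a migrating cell.

Matched expression makes protein abundance an unlikely explanation for the pilot difference. The proliferation controls address cell number, and rescue by wild type argues against an off-target knockdown effect. So I can take the R667A result seriously without knowing its mechanism.

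What could that mechanism be? If suppression requires conventional activation by 2-5A, Y312A should also fail, and a ratio near two is plausible. But the transwells involve no stated 2-5A stimulus. Suppression might depend on low or local nuclease activity that an rRNA assay misses, or on protein interactions that one substitution disturbs and the other preserves. Y312A could then suppress as well as wild type, giving a ratio near one. Fibronectin adds further uncertainty, because changing integrin engagement may alter even the R667A effect.

There is consequently no defensible expected ratio for Y312A from this pilot. Powering for two risks missing a smaller real effect, and a null result with Y312A alone would not distinguish a difference between mutants from a difference between surfaces.

Order the R667A insert for the puromycin backbone this week, and run it alongside wild type, Y312A and empty vector on fibronectin. Size the experiment for the smallest ratio you would care about, using the pilot's variation in log migration ratios between independent experiments. I would use 1.3, recorded as a chosen detection threshold, with Y312A's actual effect left for the experiment to determine.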